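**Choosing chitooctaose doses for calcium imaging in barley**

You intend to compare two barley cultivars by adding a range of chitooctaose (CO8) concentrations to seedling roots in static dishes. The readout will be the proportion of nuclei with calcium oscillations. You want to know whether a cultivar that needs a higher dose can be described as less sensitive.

**Possible fault:** The concentration may not stay where you set it. Around Medicago truncatula seedling lateral roots, CO8 drops by about half within 10 minutes. Barley could behave differently, and cultivars that removed it at different rates would receive unequal exposures.

**Check:** Take timed samples from dishes of each cultivar, using your actual root amount and liquid volume. Follow CO8 roughly by MALDI-TOF mass spectrometry. This reveals a loss without showing its cause.

**If CO8 holds steady:** Compare the cultivars as planned, with no inhibitor.

**If CO8 declines:** Try a 30-minute pretreatment in 1 mM acetazolamide, and include 1 mM in the CO8 solutions too. Run matching dishes with 0.1% DMSO, keeping solvent identical. In Medicago, this chitinase inhibitor partly protects CO8 and makes calcium responses faster and more sensitive. Repeat the sampling to see whether it protects CO8 in barley.

**Reporting:** The drug may also heighten root responsiveness itself, so a treated threshold is not the true sensitivity. Give each cultivar's results with and without acetazolamide, and describe all doses as initial concentrations.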